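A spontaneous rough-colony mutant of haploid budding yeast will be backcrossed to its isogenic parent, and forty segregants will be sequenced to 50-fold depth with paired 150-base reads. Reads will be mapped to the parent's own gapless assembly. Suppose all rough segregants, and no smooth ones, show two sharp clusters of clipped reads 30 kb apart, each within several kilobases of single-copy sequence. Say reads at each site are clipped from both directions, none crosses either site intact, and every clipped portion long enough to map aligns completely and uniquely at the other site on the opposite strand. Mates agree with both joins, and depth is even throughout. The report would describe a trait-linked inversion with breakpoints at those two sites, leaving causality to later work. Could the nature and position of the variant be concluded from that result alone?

Reads are clipped where the sequenced chromosome stops following the reference, and their clipped portions show where it goes next. Reversing a segment creates two new joins, each connecting an outside flank to the far end of that segment on the opposite strand. Mapped back to the parent, those joins give clipping from both directions at both sites. The supposed result contains that whole pattern, with mates supporting each join.

Repeats can produce convincing false joins by sending reads to the wrong copy, and yeast has plenty of Ty elements and duplicated genes. These sites, though, lie within kilobases of single-copy sequence, much longer than a read pair spans, and the clipped portions align uniquely. Their complete alignment also leaves no sign of a transposon or other extra sequence at either join. An error in the parent's assembly would appear in smooth segregants too, while random library chimeras would not recur at the same two positions in every rough one.

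Could a more complicated rearrangement give the same joins? An inverted duplication would raise the depth and ordinarily leave an original junction intact. At 50-fold coverage in a haploid, either would be obvious, yet depth is even and no read crosses either site unbroken. A segment moved elsewhere would have to join a third location, whereas all four broken ends here are accounted for by one another. Long reads or junction PCR would therefore be reading joins that have already been sequenced many times in separate segregants.

Perfect agreement with the phenotype across forty segregants is far beyond plausible chance. It cannot distinguish the rearrangement from a nearby mutation, particularly as crossovers within an inversion tend to yield inviable products, but the report makes no causal claim. I see no credible alternative left, and would report a trait-linked 30 kb inversion with breakpoints at those two sites on this evidence alone.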